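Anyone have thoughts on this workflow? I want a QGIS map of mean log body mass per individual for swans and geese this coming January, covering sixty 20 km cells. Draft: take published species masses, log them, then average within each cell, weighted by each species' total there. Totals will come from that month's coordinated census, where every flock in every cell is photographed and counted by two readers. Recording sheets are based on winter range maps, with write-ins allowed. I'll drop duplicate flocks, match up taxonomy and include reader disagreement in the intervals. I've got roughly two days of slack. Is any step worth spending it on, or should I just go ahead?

The quantity being mapped is an average over individuals, so logging each species' mass and then weighting by its count is the right order of operations. If duplicates are removed, names match and the readers agree, the map could still be wrong only if the counts misrepresent the species present or the assigned masses misrepresent the birds.

The most damaging possibility would be a species missing from both readers' totals. Winter range maps can lag behind shifting goose distributions, and a closed recording list would silently exclude birds outside their expected range. Here, however, write-ins are allowed and every flock is photographed, so an unexpected species has a route into the data. Uneven sampling could similarly favour conspicuous swans over smaller geese, but the census covers all flocks in all sixty cells. The counts also come from the month being mapped, which removes any mismatch between breeding abundance and winter occupancy.

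That leaves the masses. Published values blur differences in sex, age, subspecies and winter condition, and the log of a species' mean slightly exceeds the mean of its individuals' logs. For a coefficient of variation of 15%, that gap is about 0.01 natural log units, and it runs in the same direction for every species. A 10% error in a published mass contributes about 0.1 units even where that species fills the cell. By comparison, a 10 kg swan and a 1.5 kg goose differ by about 1.9 units. Such errors could reorder nearly identical cells, but they are unlikely to alter a pattern driven by species composition. The intervals will describe counting uncertainty given those masses, which suits this kind of map.

Cells with few birds may take extreme values, but under a complete census those values describe the birds actually present. Movement between cells is limited as a source of error by the coordinated timing and the planned removal of duplicates.

None of these steps is likely to repay two more days of work. Go ahead with the workflow as drafted.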